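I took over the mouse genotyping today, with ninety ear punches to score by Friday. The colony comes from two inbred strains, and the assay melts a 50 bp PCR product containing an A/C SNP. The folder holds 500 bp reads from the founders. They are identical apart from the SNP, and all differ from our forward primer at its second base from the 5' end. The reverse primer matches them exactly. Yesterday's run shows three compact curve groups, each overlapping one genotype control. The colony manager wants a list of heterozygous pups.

My eye goes to that forward primer. I know a 5' mismatch can matter even though the polymerase still extends. If it weakens annealing to just one of an animal's two chromosomes, that allele falls behind in the first cycles. Fewer heteroduplexes form, and the heterozygote's curve drifts toward the homozygote of the better matched allele. A second heterozygote shape would be the usual clue.

For that to happen, though, the chromosomes have to differ under a primer. These founders all carry the same base there. Any cost of the mismatch falls equally on A and C, so their ratio should stay even. The existing reads already cover both binding sites in the animals that gave rise to this colony, which leaves me no reason to sequence more or order another primer.

I will score as usual. I will confirm that the blank is clean, look over the normalised and derivative plots, and give each pup the genotype of the control it overlaps. Any weak well gets a rerun. The pups grouping with the AC control go on Friday's list.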